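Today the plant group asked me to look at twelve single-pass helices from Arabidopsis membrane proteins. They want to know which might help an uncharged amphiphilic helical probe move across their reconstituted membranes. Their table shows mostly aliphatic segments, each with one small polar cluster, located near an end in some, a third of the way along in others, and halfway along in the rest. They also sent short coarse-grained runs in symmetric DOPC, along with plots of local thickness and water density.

The clusters lie at different depths, and that changes how I should read those plots. A cluster halfway along sits near the midplane, where it can reduce tail density with little water entry. A depleted core is easier to cross. The clusters a third of the way along will probably look wettest even if the central ones help more, and thickness won't reliably correct that. I need a direct count of the central tails.

Here is my order of work.

1. I'll extend all twelve to at least a microsecond, with replicas, and add polyleucine in an identical bilayer. Any segment that slips out of the transmembrane state is out.
2. I'll get T by averaging the tail beads within 2.0 nm of the helix in the membrane plane and 0.5 nm above or below the center.
3. I'll get W the same way for water, using 2.5 nm and 2.0 nm. For off-center clusters, I'll also split it by leaflet.
4. I'll plot T(polyleucine) − T(segment) and W(segment) − W(polyleucine) against cluster depth. Replica errors go on both, since a few percent may be all the signal there is.
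5. I'll order the segments by tail loss and let water settle near-ties. A dry central segment stays in, and unresolved cases go to the deeper cluster.

How far can I trust that? The basis is narrow, other groups' findings are mixed, and the cutoffs need rechecking for our membrane and model. I'll compute barriers for the leaders and the wettest segment before trying any weighted score. With only one probe, I could check more cheaply using its transmembrane-minus-adsorbed free energy.

I should also flag differences in aromatics or cluster compactness, because neither count sees direct attraction to the probe. If they switch to a charged, nonhelical, or pore-forming probe, I can't assume my order survives.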